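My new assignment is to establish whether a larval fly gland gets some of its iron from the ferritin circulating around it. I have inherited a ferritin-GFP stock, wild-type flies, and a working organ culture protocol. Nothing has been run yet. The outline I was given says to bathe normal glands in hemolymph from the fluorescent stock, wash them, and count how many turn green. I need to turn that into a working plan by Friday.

The step that matters most is to use iron-starved glands with normal vesicle traffic and ask whether ferritin relieves the starvation. Wild-type glands have nothing to rescue, and they could stay dark while receiving iron. Tags per carrier divided by iron atoms per carrier is about 1:1 for fly transferrin but roughly 1:1,000 for ferritin, with probably a few tags around thousands of atoms. GFP might also block receptor binding. Neither explanation is proven, but rescue with untagged ferritin avoids both.

1. I will knock down AGBE specifically in the prothoracic gland. Heme precursors will accumulate and glow red under ultraviolet light until usable iron arrives.
2. I will bleed untagged donors raised on iron-supplemented or iron-chelated food.
3. I will culture brain-ring gland complexes with each hemolymph in Schneider's medium, starting at 24–48 hours. Medium alone will be my baseline, and co-cultured fat body, which supplies transferrin, will be my positive control.
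4. I will score iron delivery when both red fluorescence and Alas transcript fall. Quantitative PCR should catch partial rescues.
5. I will test free ferric ammonium citrate and hemolymph from iron-fed transferrin-1 knockdown donors, confirming that those donors' fat bodies no longer rescue.
6. I will include Evi5-deficient glands, whose impaired trafficking should prevent rescue in culture.

Ferritin is implicated if rescue needs iron-fed donors, persists without transferrin, and is not matched by free iron. I will then inject iron-starved second instars with loaded horse spleen ferritin, iron-free ferritin, heat-denatured loaded ferritin, free iron, or buffer. Intact loaded protein should shorten their developmental delay most.

Even that result would be indirect. It would not prove endocytosis or uptake by healthy glands, another hemolymph carrier could contribute, and injected protein could act through other tissues. If anyone runs the green count and gets zero, I will record it as inconclusive.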